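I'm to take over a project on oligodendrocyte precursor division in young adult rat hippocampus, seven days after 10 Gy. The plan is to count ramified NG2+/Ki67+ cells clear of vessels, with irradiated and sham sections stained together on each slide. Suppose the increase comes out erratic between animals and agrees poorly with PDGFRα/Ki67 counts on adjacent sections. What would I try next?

Most people would blame staining batches, but each comparison shares a slide and its reagents.

I'm less comfortable with letting one molecule name a cell after I've perturbed the tissue. Whatever else takes up the stain goes into my total. Immunologists meet this when bacterial sugar probes, meant to find B cells that recognize the sugar, light up other B cells too, probably through unrelated sugar-binding receptors.

My bystanders would be microglia. A variable contribution from them could explain the disagreement, and I'd be overstating the precursor response. Counting more sections would preserve that bias.

Dividing microglia go up roughly eightfold at this dose and time, can label for NG2, and mostly stay ramified, with no lesion to warn me. So I can't call these cells precursors without excluding Iba1+ ones. I'd stain spare sections from both groups for Ki67, NG2 and Iba1, take stacks at 0.5 µm steps, and recount only nonvascular NG2+/Iba1− cells. On further sections I'd combine NG2, Iba1 and PDGFRα, where nearly all the retained cell type should be PDGFRα+.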